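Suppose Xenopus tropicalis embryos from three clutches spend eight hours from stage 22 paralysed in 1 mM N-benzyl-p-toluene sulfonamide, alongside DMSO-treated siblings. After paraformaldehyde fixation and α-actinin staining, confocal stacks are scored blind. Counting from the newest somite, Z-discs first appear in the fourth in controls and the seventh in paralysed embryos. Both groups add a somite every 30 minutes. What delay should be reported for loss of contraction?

We can use somite position as a clock, because each step away from the newest somite adds 30 minutes of age. Both groups segment at the same rate, so slower development cannot explain the shift from fourth to seventh.

Were the scored somites paralysed throughout their lives? Eight hours adds about sixteen somites, and the seventh is only three to three and a half hours old. It formed more than four hours into treatment, leaving ample time for the drug to enter.

Could BTS delay Z-discs through a side effect? The bath concentration is high, so we should consider it. However, BTS inhibits fast skeletal myosin, and the resulting loss of force is a direct explanation for slower sarcomere organisation. An unrelated action would need to roughly double the time from somite formation to Z-disc appearance while leaving segmentation untouched. That argues against general toxicity, and nothing here points to a second muscle target. An independent means of paralysis would strengthen the attribution, but would not change this measurement.

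We should report a delay of three somites, or about 90 minutes, in Z-disc appearance when contraction is blocked with BTS, with a resolution of roughly one somite, or 30 minutes.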